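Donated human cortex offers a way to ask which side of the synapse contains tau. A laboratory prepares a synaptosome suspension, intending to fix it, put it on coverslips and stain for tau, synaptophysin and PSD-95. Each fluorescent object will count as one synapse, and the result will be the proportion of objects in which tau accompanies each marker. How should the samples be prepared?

An imaged object carries the markers of everything that stuck together to form it. Apparent colocalization therefore combines real association, joining during fixation, earlier aggregation and chance proximity. Each unwanted contribution dictates a step.

Formaldehyde joins suspended particles even under mild conditions, probably because its reversible chemistry escapes complete quenching. We therefore need a fixative that can be stopped permanently, such as the amine crosslinker EGS. Apply 2–2.5 mM in PBS for 10 minutes, then 50 mM glycine, pH 7.0, for 30 minutes at 4°C.

Aggregation grows with pelleting and time, so work promptly and let the negatively charged particles bind polylysine-coated glass for an hour, unspun. Chance proximity grows with density, so choose a sparse loading from a dilution series.

To detect remaining aggregates, mix equal red-dyed and green-dyed aliquots before processing. A random doublet contains both colours with probability 2 × ½ × ½ = ½, so mixed objects reveal only about half the doublets.

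The benefit of EGS rests on qualitative mouse evidence. For human tissue, compare dispersion with unfixed material and validate each antibody.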